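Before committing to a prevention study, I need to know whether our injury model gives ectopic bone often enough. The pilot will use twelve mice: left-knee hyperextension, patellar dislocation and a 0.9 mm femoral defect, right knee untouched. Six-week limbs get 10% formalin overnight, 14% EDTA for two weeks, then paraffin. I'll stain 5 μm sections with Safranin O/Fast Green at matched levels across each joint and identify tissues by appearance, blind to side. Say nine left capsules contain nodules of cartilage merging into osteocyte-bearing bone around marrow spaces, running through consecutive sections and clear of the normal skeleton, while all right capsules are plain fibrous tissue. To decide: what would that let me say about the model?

If the prevention study later failed because the model made little ectopic bone, the pilot must have misidentified something despite blinding and clean right knees. The step those controls cannot check is the identification of injured tissue after its mineral has been removed.

One possibility is that folds, dense scar or fibrocartilage were read as bone. That could happen with an isolated green patch, since Fast Green also stains ordinary collagen. However, folds do not recur as the same structure through consecutive sections, and scar does not organise into cartilage merging with osteocyte-bearing matrix around marrow spaces. EDTA removes mineral while preserving this architecture, which is characteristic of endochondral ossification. Artefact would have to reproduce all of it in nine joints, which is very unlikely.

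The other possibility is real bone of the wrong origin, such as drilling debris, an osteophyte, or a displaced patella or sesamoid cut obliquely. These could all be peculiar to the injured side. Debris would tend to appear as angular fragments with empty lacunae, however, while osteophytes join the skeleton and displaced normal bones remain recognisable. Organised capsular nodules that stay clear of the skeleton through consecutive sections fit these explanations poorly. Debris might help induce the nodules, but they would still be new ectopic bone.

The result would therefore show that this injury produces heterotopic endochondral bone in the capsule by six weeks, in nine of twelve mice, with none detected in the opposite knees. The incidence is about 75%, with a 95% interval of roughly 43% to 95%, and sampling selected levels is more likely to miss small nodules than to inflate that figure. This is enough to proceed, sizing the prevention study on a somewhat cautious incidence, such as 60%. Micro-CT before decalcification would add mineral volume as an endpoint, but is not needed to accept the finding.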